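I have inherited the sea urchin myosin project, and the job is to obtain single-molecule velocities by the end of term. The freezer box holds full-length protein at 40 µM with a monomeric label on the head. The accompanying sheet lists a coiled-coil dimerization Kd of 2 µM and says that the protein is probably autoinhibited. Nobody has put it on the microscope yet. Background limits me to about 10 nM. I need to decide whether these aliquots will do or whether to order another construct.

My first calculation gives only 1% of chains in dimers at 10 nM, which tempts me to order a zipper fusion. But that assumes equilibrium. In the stock the figure is about 85%, and those pairs will still exist at the instant I dilute.

How long will they last? I could multiply Kd by a typical on-rate, but the resulting off-rate might be wrong by orders of magnitude. I should not cancel an afternoon's experiment over that guess. Nor does autoinhibition settle it, since I only need a minority to walk.

So I will leave the aliquot concentrated until the actin chamber is on the stage, then dilute, load straight away and film. Each chamber gets a new dilution, with no cargo added. I will note the mixing time and count runs per actin length per minute in successive unbleached fields. One dilution will sit for an hour first, and fewer runs from it would point to carryover.

I only know this to work for myosin X. If my dimers vanish during loading, I will revisit the fusion.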